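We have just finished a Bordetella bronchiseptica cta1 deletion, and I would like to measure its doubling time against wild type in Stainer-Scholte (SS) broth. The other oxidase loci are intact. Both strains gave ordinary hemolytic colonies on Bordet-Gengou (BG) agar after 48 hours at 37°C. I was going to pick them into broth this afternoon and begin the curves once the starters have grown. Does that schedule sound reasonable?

Yes, pick them directly this afternoon. The strain that has trouble with this transfer is the one with Cta1 as its only remaining oxidase. It grows slowly on BG and needs a passage on SS agar before it will grow in SS broth. Yours lacks just that one locus and keeps all the others. The problem has not been reported for single-locus deletions, so you have no reason to spend several days on an additional plate.

Set up at least three starters for each strain, using a separate BG colony for every tube, and shake them at 37°C. Use one batch of supplemented broth throughout. When they have grown, adjust each to an OD600 of 0.1 in fresh medium, which is around 3.5 × 10^8 CFU/mL.

Read the density often during the first 12 hours, since cultures in air level off at roughly 12 to 18 hours, and plate some samples to confirm viable numbers. Fit ln(OD600) against time over the straight portion. The doubling time for each replicate is ln(2) divided by that slope.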